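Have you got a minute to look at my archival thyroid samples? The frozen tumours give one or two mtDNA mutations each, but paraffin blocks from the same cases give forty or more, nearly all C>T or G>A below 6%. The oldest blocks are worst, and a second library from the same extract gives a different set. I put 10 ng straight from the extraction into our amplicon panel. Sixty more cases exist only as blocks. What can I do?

Those extra calls are almost certainly cytosine deamination from fixation and storage. The resulting uracil reads as thymine, and with few amplifiable templates, each damaged molecule can reach several percent of the reads.

Treat the DNA with uracil-DNA glycosylase before PCR. About 1 unit for 30 minutes at 37°C is a reasonable start, or use an FFPE repair mix that includes it. Raise the input to 30 to 50 ng if the panel allows, and measure amplifiable mtDNA with a qPCR product similar in length to your amplicons, aiming for at least a few thousand copies. Amplicons under about 150 bp work best for old blocks.

Then make two independent libraries per case and keep only variants found in both at similar fractions, since damage rarely repeats. Start with a 5% threshold and tune it on your frozen and paraffin pairs, including the oldest, before using up the sixty. Don't simply discard C>T and G>A calls, because many real mtDNA mutations are these same transitions.

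If some blocks stay noisy, re-extract from deeper, tumour-rich sections or move to hybrid capture with molecular barcodes, ideally duplex. Failing that, report only variants above 10% across the whole cohort, which still captures the high-level mutations most likely to matter.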